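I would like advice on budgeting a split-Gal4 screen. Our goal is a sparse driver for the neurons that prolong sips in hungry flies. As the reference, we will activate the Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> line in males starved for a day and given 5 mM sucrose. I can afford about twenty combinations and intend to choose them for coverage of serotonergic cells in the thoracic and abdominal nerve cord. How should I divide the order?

Reserve part of it for the brain. Your reference line also expresses in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, so its longer sips can so far be credited only to those cells and the cord cells combined. A screen confined to the cord could spend the whole budget and miss the relevant neurons. The SEL cells deserve a place because they lie where you would look for sugar-responsive neurons, though their contribution remains conjecture.

First image the tagged effector in several reference brains and cords, alongside full-driver flies and effector-free siblings at the same settings. Use the labeled groups as your shopping list.

To narrow that list, attempt to block the brain expression, checking that it is eliminated and the cord is unaffected. Compare the blocked and reference lines in starved flies, each lit and unlit. Full-sized lengthening justifies concentrating on cord drivers. A smaller or absent effect, while the reference still responds, keeps both brain groups in the screen.

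If you must order now, buy combinations covering the cord, SEL and PLP separately.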